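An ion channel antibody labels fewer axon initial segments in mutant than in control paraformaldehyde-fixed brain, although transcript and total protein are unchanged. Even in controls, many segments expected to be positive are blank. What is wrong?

Most likely, paraformaldehyde is masking the epitope. The initial segment is densely packed with protein, and crosslinking can hide its channels from antibodies. Blank segments in controls suggest you are working near the detection limit, where small differences in fixation produce large differences in counts. The undercount can differ between genotypes even with matched processing, so restain before concluding that the channel is lost or even reduced.

Poor penetration is the next possibility, especially if positive segments cluster near the section surfaces. Thinner sections, 0.3% Triton and 48 hours in primary at 4°C should help. If labelling is weak throughout, titrate the antibody and try a fresh aliquot or a better antibody. If the blanks follow cell type or age, check that those neurons really express this subtype.

The quickest test is to stain adjacent sections from both genotypes with and without retrieval. Try pepsin at 0.2 mg/ml in 0.2 M HCl at 37°C for 2, 5 and 10 minutes, or citrate, pH 6, at 80°C for 20 to 30 minutes. Co-stain for ankyrin-G or beta IV spectrin to identify segments independently, checking that the marker survives treatment. Recovery of the blank control segments points to masking.

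If retrieval fails or the deficit persists, perfuse new animals with PBS, then 3% glyoxal, 0.75% acetic acid and 20% ethanol, pH 5.0, and postfix overnight in the same fixative. Glyoxal can improve channel labelling but doesn't suit every antibody, so pilot it on controls. Alternatively, perfuse with 1 to 2% paraformaldehyde and postfix for no more than an hour, or briefly fix fresh-frozen sections. Process littermates together and confirm specificity with knockout tissue or an antibody against another epitope.

There could still be a real phenotype, because unchanged transcript and total protein say nothing about where the channel sits. Once nearly all the expected control segments label, measure segment number, length and channel intensity blind, comparing animals rather than cells. If the difference disappears, it was probably poor detection. If channel signal stays lower in otherwise normal segments across fixatives and antibodies, suspect defective targeting or retention. If ankyrin-G is also reduced or missing, investigate the initial segment itself.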